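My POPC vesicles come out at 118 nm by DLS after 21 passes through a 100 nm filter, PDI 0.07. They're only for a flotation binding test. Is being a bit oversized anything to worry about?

No, that's a normal result, and I'd use them as they are. Vesicles extruded through 100 nm pores commonly read around 110 to 130 nm, because they deform on the way through and DLS weights larger particles more heavily. A PDI of 0.07 means a narrow distribution, so more passes would gain you little.

Flotation depends mainly on buoyant density, and the accessible membrane area at a given lipid concentration is practically the same at 118 nm as at 100 nm. Size would only matter if your protein senses curvature, in which case you'd want to compare with much smaller vesicles, made by sonication or with a 30 nm filter.

For the test itself, run a protein-only gradient to show that nothing reaches the top without lipid. A trace of rhodamine-PE, about 0.1 mol%, in future batches makes the floated band easy to see and lets you correct for recovery. Keep this batch at 4 °C, unfrozen, and use it within about a week.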